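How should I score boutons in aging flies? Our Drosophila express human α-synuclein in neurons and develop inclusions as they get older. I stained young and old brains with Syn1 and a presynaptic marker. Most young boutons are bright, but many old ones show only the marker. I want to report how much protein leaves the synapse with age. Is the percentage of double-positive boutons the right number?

A bouton becomes double-positive when antibody reaches its binding site and produces enough light to clear your threshold. It can therefore turn negative through losing its protein, dimming modestly, or having that site buried. Burial is a concern in brains with inclusions because the Syn1 site, residues 91–99, lies at the fibril core's edge.

To help separate these, split each age group between Syn1 and an antibody against the far C-terminus of human α-synuclein. Flies without the transgene provide a negative control for each. Set the two thresholds from those flies and keep them constant across ages.

Draw regions from the presynaptic channel, check bouton density, and obtain one background-corrected mean per fly. Your main number is 100 × (1 − old mean / young mean), given for both antibodies. Add positive percentages at several thresholds, checking that the antibodies match in young flies.

If both signals decline, depletion is credible. If boutons vanish mainly with Syn1, don't describe them as empty. Hidden epitopes are a plausible explanation with little direct evidence, and affinity differences could contribute.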